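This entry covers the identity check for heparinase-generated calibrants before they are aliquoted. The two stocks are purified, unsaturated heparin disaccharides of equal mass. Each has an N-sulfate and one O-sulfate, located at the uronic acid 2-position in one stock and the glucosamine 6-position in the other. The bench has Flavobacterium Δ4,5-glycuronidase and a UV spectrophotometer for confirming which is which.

Resistance to glycuronidase is unreliable evidence in 3-O-sulfated tetrasaccharides, which often persist without a 2-O-sulfate. These stocks are ordinary disaccharides, so the routine test applies.

1. Incubate each stock with and without glycuronidase, so that any change can be attributed to the enzyme.
2. Follow absorbance at 232 nm, because cleavage destroys the chromophore.
3. Label the stock that loses absorbance as 6-O-sulfated and the resistant stock as 2-O-sulfated, since that group blocks cleavage.
4. Repeat with fresh enzyme if neither changes, because one of the pair should digest readily.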